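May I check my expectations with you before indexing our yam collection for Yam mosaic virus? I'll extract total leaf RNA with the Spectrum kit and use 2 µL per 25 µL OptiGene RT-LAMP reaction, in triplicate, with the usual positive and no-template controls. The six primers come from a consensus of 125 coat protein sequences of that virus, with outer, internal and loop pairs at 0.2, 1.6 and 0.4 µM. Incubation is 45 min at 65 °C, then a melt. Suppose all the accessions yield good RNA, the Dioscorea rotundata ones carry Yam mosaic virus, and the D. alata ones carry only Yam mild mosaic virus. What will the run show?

If I imagine this indexing turning out wrong despite clean controls, I have to look at what those controls never contain: the accessions' own RNA. A no-template well cannot reveal priming on yam RNA or Yam mild mosaic virus, so could the D. alata samples light up falsely? Both viruses are potyviruses, but they are distinct species with substantially different coat protein sequences. LAMP needs six regions recognised in the right order and spacing, with the loop primers adding two more. A conserved patch or two would not sustain amplification, and a suitable arrangement in host RNA is less likely still. I don't expect cross-reaction at 65 °C.

The positive control also cannot tell me whether a divergent isolate in D. rotundata would be missed. That would generally take mismatches at critical primer ends, especially in the inner pair. A consensus of 125 sequences makes this uncommon, and scattered mismatches usually just delay amplification, for which 45 minutes leaves room. Yam mucilage and phenolics could also hide a positive, but good column-purified RNA at 8% of the reaction volume should carry too little to matter.

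So I expect the D. rotundata accessions and positive control to amplify in all three replicates, roughly within 10 to 25 minutes, with a single melt peak close to the control's and perhaps small shifts between isolates. The D. alata accessions and no-template controls should stay flat, with no specific melt peak. I would record D. alata as negative for Yam mosaic virus, remembering that its mild mosaic infection goes undetected.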